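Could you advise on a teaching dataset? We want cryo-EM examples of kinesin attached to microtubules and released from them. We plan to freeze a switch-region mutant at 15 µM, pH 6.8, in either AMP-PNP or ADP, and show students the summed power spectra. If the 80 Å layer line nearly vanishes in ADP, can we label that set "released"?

You would be inferring absence from a pattern that takes more than presence to produce. Such readouts lose whatever fails the additional demand. A phage, for instance, can multiply in a bacterium yet leave no plaque, because plaques also require spread through agar.

Your additional demand is regular positioning. Attached heads that rock about weaken the line, so your "released" microtubules could be well coated. ADP is no guarantee, since mutations can uncouple affinity from nucleotide state.

The line reports order and occupancy together. Average unselected segments in real space, and compare the outer density with bare and saturated wild-type microtubules. If it remains substantial, label the set "bound but disordered", and confirm by co-sedimentation in the same ADP buffer, with a microtubule-free control.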